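In budding yeast grown in raffinose, a truncated, weakened galactose promoter leaks more than its full-length parent, despite being about 50-fold weaker when induced. Choosing it to keep a gene silent therefore gives you more premature expression. For a raffinose-to-galactose switch, use the full-length promoter in single copy.

The weakened promoter also fluctuates within cells and declines after about an hour and a half of induction. The full-length one is steadier, although it starts after a longer lag.

The leak is easy to miss, because both promoters are tight in glucose and a destabilized reporter hides it even in raffinose. One possible cause is that the truncation breaks a pair of Gal4 sites needed for full repression by Gal80. Alternatively, other lost sequence or altered chromatin could raise basal transcription. The advice is the same either way.

Other inducible systems are not automatically tighter. In glucose, expect a standard doxycycline-inducible system to leak about 1% of the full-length promoter's induced output, a copper system more, and an estradiol system less, with all three leakier than either galactose promoter.

The reversal holds for GALL against full-length GAL1, driving single-copy fluorescent reporters at URA3 in W303 yeast. Check before relying on it for other truncations, strains or copy numbers. GALL remains a good choice when you want low output and glucose supplies the off state.

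To compare other candidates, integrate each as a verified single copy driving a fluorescent protein without a degron, and measure steady-state fluorescence in your actual pre-induction medium. Subtract the autofluorescence of reporter-free cells grown in that medium, then divide by the corrected signal of the full-length promoter driving the same reporter after overnight induction in log phase.

If your gene acts irreversibly, as a recombinase does, count already affected cells after raffinose growth and in an uninduced control at the final time point, because low fluorescence cannot exclude rare events. If there are too many, first try less time in raffinose, then a second layer of control over the protein. Where strong induction proves harmful, a shorter pulse or a destabilized protein is the first thing to try.

By default, integrate one copy of the full-length promoter, maintain the strain on glucose, and move it to raffinose only in preparation for induction.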